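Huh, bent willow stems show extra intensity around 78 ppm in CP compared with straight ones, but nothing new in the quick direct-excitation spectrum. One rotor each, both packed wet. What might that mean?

It could well be β-1,4-galactan from tension wood, which willow forms on the upper side of bent stems. Its C4 falls near 78 ppm. Appearing only in CP suggests that it is fairly rigid, perhaps trapped among cellulose fibrils in the gelatinous layer, because direct excitation with a short delay favours mobile material. That alone doesn't establish cellulose contact.

There are two other reasonable explanations:

- Threefold xylan also has C4 near 77 to 78 ppm. Its partners lie near 102 and 63.5 ppm, whereas galactan's are near 105 and 61.5 ppm.
- The rotors may differ in water content or CP match, since drier walls cross-polarise better. Scaling can also mislead, because tension wood is usually richer in cellulose.

First subtract the spectra and look for those partner peaks. Then compare upper and lower sides from about three bent stems, equally hydrated, using CP and direct excitation with a long delay, around 30 s if labelled. An excess in both means more material, while an excess only in CP points to stiffening.

With labelled stems, a CP INADEQUATE should separate the candidates, as the C4 and C5 pair has a double-quantum shift near 154 ppm for galactan and 141 ppm for threefold xylan. Otherwise, galactose analysis and LM5 staining are the easiest checks, with astra blue and safranin to confirm that gelatinous fibres formed.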